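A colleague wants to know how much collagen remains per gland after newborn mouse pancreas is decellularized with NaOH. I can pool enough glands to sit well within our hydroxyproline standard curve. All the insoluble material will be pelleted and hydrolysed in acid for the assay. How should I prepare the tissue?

Tiny glands raise the question of sensitivity, but pooling covers that.

I will be pulling the cells out of a very young matrix, which can crumple once nothing fills it. Newborn pancreas does so even in dilute alkali, probably through weakness. Anyone needing its architecture should first crosslink the intact gland in 5 mM EDC for 5 minutes.

But crumpling can only mislead a measurement that depends on shape. My entire pellet will be reduced to amino acids, and collagen yields the same hydroxyproline whether the lobules were open or flat.

I'll use the plain method, without EDC: acetone for 2 hours, 10 mM NaOH for about 20 minutes until transparent, then DNase and washes. Then I'll pellet, hydrolyse, assay and divide by the number of glands.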